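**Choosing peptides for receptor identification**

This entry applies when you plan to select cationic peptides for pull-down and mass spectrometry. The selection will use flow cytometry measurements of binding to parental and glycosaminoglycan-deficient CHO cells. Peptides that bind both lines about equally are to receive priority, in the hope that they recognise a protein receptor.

1. Stain both lines for heparan sulfate at the binding passage, because even low-passage mutant stocks can become largely positive within weeks.
2. Allow an hour between trypsinisation and staining for recovery. Include a viability dye to exclude dead cells and a secondary-only tube to define background.
3. Confirm by cytometry that the parent is positive and the mutant uniformly negative, since positive cells can make glycosaminoglycan binders resemble receptor candidates.
4. Subclone a mixed stock or substitute a verified one, and remeasure binding before committing any peptide to pull-downs.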